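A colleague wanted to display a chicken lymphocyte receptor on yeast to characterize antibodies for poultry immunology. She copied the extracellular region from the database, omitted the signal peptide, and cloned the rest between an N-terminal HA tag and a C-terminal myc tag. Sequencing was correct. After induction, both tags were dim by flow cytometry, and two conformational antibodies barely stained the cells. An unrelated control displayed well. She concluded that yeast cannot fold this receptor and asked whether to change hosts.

Compare her construct with one trimmed at the membrane-proximal end before giving up on yeast. The database annotation describes which residues lie outside the membrane, and it can run beyond the fold. A leftover hydrophobic stretch of only a dozen or so residues can strongly lower both tags and nearly abolish conformational binding, as can a retained native signal peptide. The whole fusion probably aggregates and stays inside the cell, so her data cannot yet single out the fold.

1. Check both ends against a known or predicted structure. Flag hydrophobic residues outside the fold, and use exon junctions as candidate cut points. Keep structural cysteines and needed epitopes. She was right to omit the signal peptide, since the vector supplies one.

2. Build versions with and without each suspect segment, and run three independent inductions.

3. Stain HA for total display, myc for full-length display, and both antibodies for folding. Set voltages on the well-displayed control, since untrimmed versions may be near background.

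4. Divide each geometric mean fluorescence by that of the trimmed construct. A fall in both tags means poorer display, and a larger fall in antibody binding suggests poorer folding too. Loss of myc alone suggests truncation.

5. Heat displaying cells for ten minutes at temperatures from about 45 to 75 °C, cool them, and stain. Binding should fall if the antibodies report folding.

6. Keep the construct with the best conformational binding and display.

If trimming restores the tags but binding stays weak, the fold may also be unstable. She should then mutagenize the trimmed gene at about three nucleotide changes per gene and sort for binding relative to display. Hits need checking with an antibody not used in sorting, a heat denaturation curve, and size-exclusion chromatography of soluble protein.

The boundary evidence comes from one protein and the mechanism is untested, so her own comparison must decide.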